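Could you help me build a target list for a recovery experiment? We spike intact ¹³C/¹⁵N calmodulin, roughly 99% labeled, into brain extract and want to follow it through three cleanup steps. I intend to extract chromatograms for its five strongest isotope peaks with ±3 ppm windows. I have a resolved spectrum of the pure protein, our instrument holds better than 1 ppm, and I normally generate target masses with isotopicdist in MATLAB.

Generate this list with emass, which calculates centroids directly. With only its abundances changed, isotopicdist can be over 15 ppm off for a highly enriched protein. Your windows would then miss the peaks, making a calculation error look like sample loss or instrument drift. That error is not widely documented, so test your own setup.

First, simulate complete labeling. The result should fall well within 1 ppm of the unlabeled monoisotopic mass plus 1.0033548 Da for each carbon and 0.9970349 Da for each nitrogen.

Next, fit the pure protein's spectrum, because enrichment determines which peaks are strongest. Vary both abundances, finishing in steps of 0.1 percentage point. Normalize each pattern's maximum to 100, pair peaks within 1 ppm, count missing observed peaks as zero, and minimize the root-mean-square intensity difference. Accept a compact, interior minimum below about 10.

Finally, convert the five strongest centroids using m/z = (M + 1.007276z)/z and confirm them against the pure spectrum. Calculate recovery from their summed areas, allowing for dilution and matrix effects.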